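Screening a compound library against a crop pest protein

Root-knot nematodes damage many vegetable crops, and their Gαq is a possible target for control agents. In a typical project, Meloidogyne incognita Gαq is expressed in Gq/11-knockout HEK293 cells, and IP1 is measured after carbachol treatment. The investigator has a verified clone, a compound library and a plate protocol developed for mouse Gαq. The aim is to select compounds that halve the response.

A hit threshold is meaningful only when there is a response to reduce. The mouse protocol may yield none with nematode Gαq. Conventional optimization, which changes one factor at a time, can also fail, because RIC-8A and additional M3 receptor may be individually ineffective but jointly necessary.

Development therefore begins with both. Each 10 cm dish of 2.8 million cells receives Gαq, RIC-8A, M3 and empty vector at 3, 2, 0.6 and 2.4 µg, respectively, with 24 µg polyethylenimine. Carbachol is titrated to 100 µM two days later, and unstimulated IP1 is subtracted.

Support for this requirement is limited to one protein and receptor, and results vary among laboratories. Readers should verify it by omitting each addition and both, with a Gαq-free control for every mixture. Screening starts once the response increases with dose and surpasses its control across three independent transfections. The agonist concentration is taken from that curve. Hits are then confirmed by calcium mobilization, with potency recorded separately for each readout.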